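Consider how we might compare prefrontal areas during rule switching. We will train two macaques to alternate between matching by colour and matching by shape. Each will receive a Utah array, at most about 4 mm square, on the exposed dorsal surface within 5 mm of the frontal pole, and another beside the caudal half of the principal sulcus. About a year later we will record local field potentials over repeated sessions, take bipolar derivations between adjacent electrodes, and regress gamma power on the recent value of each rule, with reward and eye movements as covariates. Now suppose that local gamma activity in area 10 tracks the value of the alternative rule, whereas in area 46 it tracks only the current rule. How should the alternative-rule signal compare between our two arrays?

A Utah array samples a small patch of cortex, and subtracting adjacent electrodes largely cancels shared reference activity and distant signals, leaving mostly local gamma. Could either array be sampling the wrong area? In macaques, area 10 covers the frontal pole, including the dorsal surface where our 4 mm array sits, while cortex beside the caudal principal sulcus belongs to the area 46 region. The sites are well over a centimetre apart, so appreciable mixing is unlikely. We should therefore find that gamma power tracks the alternative rule's value on the frontopolar array, while the principal sulcus array shows little or no such signal once current-rule value is accounted for.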